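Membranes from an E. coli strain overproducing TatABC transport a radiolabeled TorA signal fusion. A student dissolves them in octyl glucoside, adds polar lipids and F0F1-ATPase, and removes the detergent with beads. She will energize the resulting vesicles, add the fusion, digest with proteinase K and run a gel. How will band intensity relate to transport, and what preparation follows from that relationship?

These membranes passed through detergent, after which the glycolipid MPIase is poorly recovered. A protected band requires recruitment, apparently by MPIase, followed by translocation. Even active starting membranes therefore yield almost nothing until purified MPIase is restored.

Fusion dilutes donor lipid, so donor content equals target divided by donor share. Reaching 5% each of MPIase and diacylglycerol from one fifth of the phospholipid requires liposomes carrying 25% each. Fuse them in by freezing, thawing and sonicating three times.

Entry does not require signal cleavage, so activity equals (protected precursor + protected mature protein)/input, corrected for loading.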